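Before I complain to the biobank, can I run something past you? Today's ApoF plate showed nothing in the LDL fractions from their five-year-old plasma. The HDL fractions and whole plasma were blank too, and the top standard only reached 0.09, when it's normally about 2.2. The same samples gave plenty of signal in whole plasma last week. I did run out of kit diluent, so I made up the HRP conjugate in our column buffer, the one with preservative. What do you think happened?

The preservative is very likely sodium azide, which inhibits HRP and would have knocked out your conjugate. Hold off on the complaint, because the standard failed too and it never came from the biobank. The same plasma also gave good signal last week, so today's plate says nothing against it.

Here is what I'd do next.

1. Check the buffer recipe for azide, usually present at 0.02 to 0.05%, and retire that diluted conjugate. The stock should be fine if no buffer got into it.

2. Before using another plate, dilute a little stock conjugate in column buffer and some in azide-free buffer. Leave them for your usual incubation time, then add about 10 µL of each to 100 µL of TMB. Rapid blue with the clean buffer and little with the column buffer confirms it. If neither turns blue, try fresh TMB, then new conjugate. If both do, compare them on top-standard wells. Should those both work, suspect a missed step today, and if neither does, check the standard and detection antibody.

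3. Make fresh conjugate in replacement kit diluent, which is best for comparing with earlier plates. If you can't wait, PBS with 1% BSA and 0.05% Tween 20 usually works. Check that the BSA stock and wash buffer are azide-free too.

4. Run a standard curve with one of last week's plasmas. Once the top standard is back near 2.2, repeat the fractions on fresh wells, since an acid-stopped plate isn't worth rescuing. Include the later fractions, out past albumin.

You shouldn't need to redo the fractionation if you kept all the fractions and they have only spent a few days at 4°C. Azide in samples is normally harmless in a sandwich ELISA, as it washes away before the conjugate goes in.

After five years, the LDL fractions may be nearly blank even on a working plate, through no fault of the biobank. ApoF slowly leaves LDL at -80°C and elutes near 96 kDa. The HDL pool appears stable, so add the LDL and 96 kDa peaks and report that as an estimate of the original LDL-bound ApoF. Compare the total in all three peaks with whole plasma. If it falls short, dilution on the column may be hiding signal, so load the fractions less diluted.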